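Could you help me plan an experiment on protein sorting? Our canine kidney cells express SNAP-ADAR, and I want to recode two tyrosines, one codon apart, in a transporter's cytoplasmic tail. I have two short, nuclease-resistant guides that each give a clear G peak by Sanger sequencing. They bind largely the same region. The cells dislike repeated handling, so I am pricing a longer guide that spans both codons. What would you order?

I would order no new editing guide for those codons yet. Combine the two you have in a single transfection, keeping each at the dose that already works.

A spanning guide would need fresh validation, and it addresses a conflict you may not have. Although short stabilized guides survive a long time in cells, they appear to visit their target only briefly. Each leaves a lasting edit and frees the region for the other.

Support for this is narrow and does not come from your cell type, so include two controls. Pair each guide with a non-overlapping guide that also recruits SNAP-ADAR, keeping the total amount constant. Add complementary DNA to capture leftover guides before reverse transcription, then calculate G/(A+G) from the peak heights at both positions.

If the mixture roughly matches the controls, move on to the sorting assay, allowing time for old transporter to be replaced. If any partner lowers editing, titrate the dose, because enzyme or delivery is probably limiting. Reconsider the long guide only if the overlapping combination alone does badly.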